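Give two identical RNA sequences to a folding model trained on diverged relatives, and it can predict too many base pairs. It has probably learned that unchanged positions tend to pair, and now every position is unchanged. A clue that was informative in one population misleads in another.

Bench recipes can carry such assumptions too.

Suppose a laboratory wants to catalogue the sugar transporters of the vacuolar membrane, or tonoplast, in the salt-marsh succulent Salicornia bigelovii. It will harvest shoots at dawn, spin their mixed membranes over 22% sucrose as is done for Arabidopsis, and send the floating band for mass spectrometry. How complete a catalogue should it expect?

The sorting threshold comes from a different organism, and such thresholds quietly credit new material with the old material's properties. Arabidopsis is the training set here, and "light means tonoplast" is the learned clue. But whereas the model finds too much, this recipe finds too little. Tonoplast from these shoots settles at an estimated 1.11–1.13 g/mL, or 26–31% sucrose, for reasons still unproven. Most will sink, and scarce transporters may seem absent.

Tonoplast, then, is not always a plant's lightest membrane. The laboratory should spread its sample along a continuous 20–45% sucrose gradient, spinning for about 14 hours at 100,000 × g in the cold. It should measure each fraction's density, locate the tonoplast enzyme V-ATPase with antibodies, and thereafter harvest between two sucrose layers that bracket that peak.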